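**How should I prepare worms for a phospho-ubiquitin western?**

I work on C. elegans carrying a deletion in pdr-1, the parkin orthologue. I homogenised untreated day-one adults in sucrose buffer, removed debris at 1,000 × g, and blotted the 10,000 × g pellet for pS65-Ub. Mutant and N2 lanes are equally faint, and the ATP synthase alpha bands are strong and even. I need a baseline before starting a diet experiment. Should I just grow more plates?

Before scaling up, blot whole worms. You have so far measured only what reached one pellet.

In Drosophila without parkin, that type of prep misses much of the basal pS65-Ub that total lysate reveals. The labelled mitochondria are swollen and disrupted, and probably end up in discarded fractions. They also carry little ATP synthase alpha, so even marker bands cannot vouch for them. For worms this is only a possibility, but you can test it.

Split a synchronised harvest of each strain. Bead-beat half directly in cold RIPA containing protease and phosphatase inhibitors, checking that the cuticles break. Leave it on ice for 10 minutes before clearing at 21,000 × g. Fractionate the other half as before, saving the debris and every supernatant too. Blot them all beside 30 µg of the RIPA lysate, normalise to a total-protein stain, and confirm that USP2 treatment removes the signal.

If the strains differ in lysate but look alike in your usual pellet, use lysate for the diet work. If everything stays faint, the mark may simply be below detection.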